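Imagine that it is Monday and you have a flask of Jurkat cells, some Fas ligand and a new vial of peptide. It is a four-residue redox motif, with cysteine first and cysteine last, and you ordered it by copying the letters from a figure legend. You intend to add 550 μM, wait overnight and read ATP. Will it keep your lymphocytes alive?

You cannot say until you have read the certificate. Do you see Ac- and -NH2? Then the ends are capped, and protection is possible. Do you see H- and -OH? Then they are free, and you should expect damaged cells with little rescue. Figure legends often leave the caps out, and the supplier makes what you typed. The same residues can give you opposite outcomes.

Why? Perhaps a free amine beside a thiol encourages metal-catalyzed peroxide production. That is a hypothesis, which you could test with catalase. Even the toxicity rests on slender evidence, so measure it yourselves.

Look up the full methods, and order your peptide and its serine control acetylated and amidated. Run each peptide alone from 10 to 600 μM under your overnight conditions, including Monday's vial. Subtract the blank, divide by the blank-subtracted untreated signal, and multiply by one hundred. Keep doses giving about ninety or above. Only then add reduced, capped peptide together with Fas ligand, match the reductant across wells, and read both ATP and membrane integrity.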